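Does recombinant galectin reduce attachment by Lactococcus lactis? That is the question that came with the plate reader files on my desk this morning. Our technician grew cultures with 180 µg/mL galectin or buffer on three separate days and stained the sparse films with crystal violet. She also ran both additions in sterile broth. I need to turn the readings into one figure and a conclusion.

An added protein can leave more stain in sterile broth than in a growing culture, so I cannot assume its background simply adds to the biofilm signal. Taking the galectin-only reading away from the treated cultures might manufacture a reduction.

Instead, both cultures get sterile broth plus buffer as their blank, and I will test their difference across days. My figure will show sterile galectin minus sterile buffer in its own panel, labelled as interference. If the cultures stain alike, I will conclude that no change in staining was detected, however purple the galectin-only wells are.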